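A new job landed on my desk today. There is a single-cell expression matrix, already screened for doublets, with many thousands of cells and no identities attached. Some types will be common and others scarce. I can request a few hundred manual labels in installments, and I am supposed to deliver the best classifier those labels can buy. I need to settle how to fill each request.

I am tempted to hedge by requesting cells near the 75th percentile of uncertainty, in case the extremes are artifacts. Yet that hedge is likely to leave me worse off than choosing blindly. Screening has already addressed doublets, and I can veto stragglers by eye.

After fitting a starter model, I will therefore rank unlabeled cells by −Σ p log₂ p, where p runs over their predicted type probabilities. Each request gets the ten highest scorers, and each set of answers triggers a refit. If contamination proves heavy or labels unreliable, I cannot assume this advantage holds.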